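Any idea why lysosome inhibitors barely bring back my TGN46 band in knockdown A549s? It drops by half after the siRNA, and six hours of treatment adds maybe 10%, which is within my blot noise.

Six hours is probably too short. Inhibitors only save protein that would have been degraded during treatment, so recovery is limited by new synthesis. If TGN46 normally had a 24-hour half-life, for example, even a perfect block would add only about 17% of the control level.

- Try 16 to 24 hours with leupeptin (100 µM), E64d (10 µM) and pepstatin A (10 µM), treating control siRNA cells too. These disturb trafficking less than chloroquine or bafilomycin, which overnight can hold some lysosome-bound proteins in the Golgi.
- The block may be incomplete. Check that LC3-II accumulates, and use fresh stocks if it doesn't.
- The cells may be making less TGN46. Run qPCR for TGOLN2, and confirm the drop with a second siRNA.
- Altered glycosylation can shift or smear TGN46 so that it looks depleted. Quantify the whole smear, or deglycosylate with PNGase F, sialidase and O-glycosidase.

The quickest test is to co-stain TGN46 and LAMP1 after overnight protease inhibitors, since new lysosomal puncta are easier to see than a small change on a blot. More puncta in the knockdown would support lysosomal loss. If there are none and the mRNA is normal, try six hours of MG132 and blot the medium for shed protein, then use a pulse-chase to separate synthesis from turnover. Staining can miss digested protein, so before ruling out lysosomes, isolate them from cells with and without protease inhibitors and blot for TGN46 and its fragments, ideally with a cytosolic tail antibody.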